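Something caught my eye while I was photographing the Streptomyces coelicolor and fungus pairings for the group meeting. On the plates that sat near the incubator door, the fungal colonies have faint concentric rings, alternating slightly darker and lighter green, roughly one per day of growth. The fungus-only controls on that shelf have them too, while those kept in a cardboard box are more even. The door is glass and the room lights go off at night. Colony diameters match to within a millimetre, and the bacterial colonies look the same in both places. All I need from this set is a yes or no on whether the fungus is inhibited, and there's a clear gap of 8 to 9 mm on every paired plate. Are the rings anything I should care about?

No, the rings don't affect your result. They are almost certainly daily bands of sporulation caused by the room lights going on and off. Many fungi vary their spore production with light, and the small temperature swings near a door can add to it. One ring per day, rings on the fungus-only controls and more even colonies in the box all fit that explanation.

With matching diameters and a clear 8 to 9 mm gap on every paired plate, you can score this set as inhibited, and there's no need to repeat it.

For the group meeting, show a paired plate beside a control from the same location so that the rings don't distract anyone. If you'd like more uniform photographs next time, keep all the plates in the box with the lid loose.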